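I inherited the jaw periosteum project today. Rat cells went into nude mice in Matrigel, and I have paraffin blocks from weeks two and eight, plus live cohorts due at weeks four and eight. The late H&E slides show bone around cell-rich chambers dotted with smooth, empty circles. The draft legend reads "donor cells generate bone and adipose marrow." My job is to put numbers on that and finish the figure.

Before counting circles, I need to know what filled them. Dissolved fat would look like this, but so could Matrigel that was never cleared. If I count them all, the entire adipose result might be false.

The urgent job is booking frozen tissue from the coming harvests. My blocks have lost their lipid, so Oil Red O on them would tell me nothing. I can start perilipin on those now, then run both stains on the new material. A fat-containing bone will go through identical processing so that I can trust a negative.

I will accept a circle as an adipocyte if perilipin outlines it and the lipid stain agrees. If neither stains, I will write "non-adipocytic spaces, probably residual matrix." Until then, their identity is undetermined. Evidence for the gel explanation is narrow and indirect, and some ossicles really are fatty, so my own slides must settle it.

The chambers need checking too, since an implant attracts inflammatory cells. With a mouse femur beside them, I will look for megakaryocytes, erythroid, granulocytic and lymphoid precursors, and sinusoids holding red cells. Endomucin and CXCL12 staining would add support. Fresh grafts will go to flow for lineage-negative, Sca-1-positive, c-Kit-positive cells, with CD34 and CD16/32 to resolve myeloid and erythroid progenitors. I want to see progenitors persisting while neutrophil and macrophage infiltrates subside. Late progenitors may be around one cell in a thousand, so I must record plenty of events.

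Then comes origin. I will pair rat RT1a with osteopontin for bone, and with collagen II in the two-week blocks, before bone replaces the cartilage. Any real fat needs RT1a as well. Mouse-specific CD45 should mark the blood cells as host.

My legend can say "marrow-like" at most, because a functional niche takes long-term reconstitution to prove. Finding no fat would not mean these cells are incapable of making it.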